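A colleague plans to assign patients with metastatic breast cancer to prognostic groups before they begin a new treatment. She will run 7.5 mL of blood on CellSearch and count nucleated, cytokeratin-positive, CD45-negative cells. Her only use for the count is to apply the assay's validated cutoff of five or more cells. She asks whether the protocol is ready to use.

Keep the cell definition exactly as the assay specifies it. The cutoff was validated on CD45-negative cells counted in this way, and its prognostic meaning belongs to that population.

Excluding CD45 is a problem when the aim is to count or recover as many circulating tumor cells as possible. Some of them carry CD45, including in breast cancer, and that aim calls for a separate leukocyte lineage channel and inspection of the extra candidates. Her aim is only to place patients on either side of an established threshold. The CD45-positive cells were already left out when it was set, so adding them could move patients into a group whose prognosis does not apply to them.

The routine procedure is therefore the right one.

1. Draw blood before treatment starts, using the specified preservative tube, so that the result is a true baseline.

2. Store and process it within the manufacturer's temperature and time limits, because deteriorating cells are harder to recover and score.

3. Run the prescribed controls and confirm that they pass. A reagent or instrument failure could otherwise resemble a favorable result.

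4. Process 7.5 mL with the standard capture and staining kit. Both the volume and the reagents are part of what was validated.

5. Have a trained reader accept only nucleated, cytokeratin-positive, CD45-negative objects that meet the morphology rules. Objects positive for CD45 stay out of the count.

6. Ask a second reader to review ambiguous images, particularly when a single cell would change the group.

7. Assign five or more cells to the unfavorable group and fewer than five to the favorable group. Name the assay and blood volume in the report so that readers know what was counted.

I would approve her protocol with its CD45-negative requirement unchanged.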